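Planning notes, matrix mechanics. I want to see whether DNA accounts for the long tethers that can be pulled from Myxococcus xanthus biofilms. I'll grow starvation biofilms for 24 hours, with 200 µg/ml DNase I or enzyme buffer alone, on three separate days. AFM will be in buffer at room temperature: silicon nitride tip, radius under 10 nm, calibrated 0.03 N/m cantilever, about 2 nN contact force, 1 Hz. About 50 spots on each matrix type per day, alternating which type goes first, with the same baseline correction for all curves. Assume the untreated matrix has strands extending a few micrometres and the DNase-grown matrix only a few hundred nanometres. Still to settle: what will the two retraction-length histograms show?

A retraction length records how far the tip travels before the last bridge to the surface breaks. The tip catches strands at arbitrary points, and they can detach before full extension, so each matrix should give a broad distribution whose upper end reflects its longest strands.

The main concern is that matrix could accumulate on the tip over repeated contacts. To erase the difference, micrometre-long material from the untreated biofilm would have to stay on the probe and reattach during a large share of the curves on DNase-grown matrix. Some pickup is likely at 2 nN, but a thin coating mostly changes adhesion force and sticking frequency, and cannot readily turn a few hundred nanometres into several micrometres. Occasional carried-over strands would add a few long outliers. Alternating the order also provides a check, since serious carryover would produce long events on DNase-grown matrix mainly when it was measured second. Contamination is therefore unlikely to change the comparison.

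The other consideration is the ramp length. Tethers still attached at the end of retraction would be truncated and would distort the baseline. This is an ordinary setting to choose, and a ramp of roughly 5 µm or more, sufficient for the force to return to zero, deals with it. The soft cantilever can readily resolve ruptures of tens to hundreds of piconewtons, while drag at 1 Hz mainly adds a correctable offset.

The untreated histogram should be broad and skewed to the right, with some short events and a substantial tail reaching a few micrometres. The DNase-grown histogram should be concentrated at a few hundred nanometres or less, with the micrometre tail largely absent. The two will overlap at short lengths but differ clearly, supporting the conclusion that the long tethers depend on extracellular DNA, either as the strands themselves or as a scaffold for other polymers.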